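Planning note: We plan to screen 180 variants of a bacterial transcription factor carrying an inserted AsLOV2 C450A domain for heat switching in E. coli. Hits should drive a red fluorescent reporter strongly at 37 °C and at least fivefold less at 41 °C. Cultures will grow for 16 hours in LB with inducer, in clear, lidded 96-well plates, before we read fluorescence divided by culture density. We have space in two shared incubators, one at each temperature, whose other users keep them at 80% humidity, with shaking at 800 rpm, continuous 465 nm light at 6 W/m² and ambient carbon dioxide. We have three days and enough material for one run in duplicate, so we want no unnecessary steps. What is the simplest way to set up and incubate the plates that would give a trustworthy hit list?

The simplest setup would be to put matching clear plates straight into the two incubators, provided none of the shared settings acts on your switch.

Ambient carbon dioxide suits E. coli in LB, and the shaking provides mixing. Lids and 80% humidity should limit evaporation over 16 hours. Dividing by density allows roughly for poorer growth at 41 °C, while a general heat effect on the reporter would show up across the whole library.

The blue light is harder to dismiss. C450A prevents the normal cysteine adduct, but the domain still binds a flavin that absorbs at 465 nm. LOV domains lacking that cysteine can be photoreduced, which can trigger signaling, and can also generate reactive oxygen.

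Is the light too weak to matter? Each photon carries about 4.3 × 10⁻¹⁹ J, so the flux is 6/(4.3 × 10⁻¹⁹) ≈ 1.4 × 10¹⁹ photons per square meter per second. Multiplying by a flavin cross-section of about 4 × 10⁻²¹ m² gives 0.056 excitations per second, or 0.056 × 3,600 ≈ 200 per hour. Even assuming tenfold shading, each domain would be excited about 20 times an hour. The yield of photochemistry is unknown, so this does not prove an effect, but it leaves a real risk.

Equal lighting at both temperatures would not necessarily cancel it. Light and heat could both loosen the same domain, creating hits that need illumination or hiding good variants by switching them off at 37 °C. With only one run, excluding light is cheaper than testing it.

Grow the plates in the dark. Inoculate duplicate plates for each temperature from the same starters in the same layout, cover the lids and sides with foil without sealing the air gap, and incubate and read as planned. I am unsure how much the light would have distorted your results, but fairly confident that covered plates will give hits that reflect temperature.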